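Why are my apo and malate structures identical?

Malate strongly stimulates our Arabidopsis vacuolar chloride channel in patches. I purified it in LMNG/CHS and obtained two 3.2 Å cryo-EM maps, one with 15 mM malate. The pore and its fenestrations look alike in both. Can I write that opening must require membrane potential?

Best answer: Maps made in cholesteryl hemisuccinate (CHS) share a potential malate competitor. CHS concentrates in micelles, enters fenestrations and can bind malate's arginines through its succinate, apparently favoring lipid-plugged states despite excess ligand.

Before invoking voltage, leave CHS out from extraction onward and collect both conditions again. Run classification focused on the pore and fenestrations in C1, comparing lipid occupancy and side chains. Support for this mechanism is limited to one channel, so let your comparison decide. For now, write only that you detected no malate-dependent change with CHS present.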